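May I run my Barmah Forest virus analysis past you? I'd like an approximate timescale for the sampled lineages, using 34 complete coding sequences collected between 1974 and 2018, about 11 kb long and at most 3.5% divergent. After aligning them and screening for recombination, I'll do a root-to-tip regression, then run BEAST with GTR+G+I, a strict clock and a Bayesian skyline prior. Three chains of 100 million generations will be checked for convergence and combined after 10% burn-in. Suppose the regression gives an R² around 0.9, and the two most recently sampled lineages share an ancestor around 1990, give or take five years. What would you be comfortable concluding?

I'll start with what happened to these viruses before they became sequences. Growth in cells or mouse brain can select mutations, and reverse transcription and PCR can introduce errors. Freezing pauses evolution, which is harmless when tips carry collection dates, and extraction shouldn't alter a consensus. Ordinary passage might add a handful of changes, against up to roughly 385 differences across your alignment. That could nudge a recent node by a year or two, but moving it a decade would take heavily passaged isolates in those particular lineages.

Then I wonder about the strict clock, which imposes one rate on every branch. To shift the date substantially, the relevant lineages would need a sustained, markedly different rate. An R² near 0.9 isn't a formal clock test, because tips share ancestry, but it argues against large departures. These are also closely related viruses of one species, with negligible saturation, and the node lies within your 44-year sampling window. A strict clock is sensible here, and I would expect a relaxed one mainly to widen the interval.

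Provided the chains converge and the recombination screen is clear, I would be comfortable concluding that the sequences carry a strong temporal signal and that the two most recently sampled lineages shared an ancestor around 1990, roughly 1985 to 1995 under this model. That dates their common ancestor, which may precede their first detection or spread. I would hold dates well before 1974 more loosely, and run the analysis as planned.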